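Dear student,

Seeing Hydra covered in actin cups after gadolinium treatment, you might conclude that its cells were drinking more. Cups are how they engulf fluid, after all. But dye-filled vesicles don't detectably increase. The cups may abort, or the vesicles may be too weakly acidic to light the dye.

People who make zinc-finger proteins meet a similar disappointment. A preparation can have a glowing tag and a band of the right size, and still select no recognisable DNA sequence. That failure is unexplained. What links the cases is that an early sign of progress promises more than the finished process delivers.

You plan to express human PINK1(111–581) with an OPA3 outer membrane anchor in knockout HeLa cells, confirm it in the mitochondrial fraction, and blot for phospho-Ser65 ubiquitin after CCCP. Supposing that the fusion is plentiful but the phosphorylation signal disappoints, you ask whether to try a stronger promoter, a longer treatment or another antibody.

All three assume that a well-placed kinase is working. Your band deserves no more trust than those cups or glowing tags, and you could spend months amplifying nothing. Unlike those cases, though, yours has a likely culprit: the anchor avoids the TOM import complex.

Such a fusion can leave both ubiquitin and Parkin without detectable phosphorylation, despite depolarization. Some laboratories do report Parkin recruitment, possibly through high expression or feedback, so treat this as something to test.

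Change the route first. Put an HSP60 presequence on the same fragment, leaving the predicted helix from Ile111 whole. Run both fusions beside wild type and kinase-inactive D384A, with vehicle or 10 µM CCCP for three hours, and confirm depolarization by OPA1 cleavage. If only wild type and the HSP60 fusion give phospho-ubiquitin, keep your antibody and replace the anchor.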